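A protein chemist naturally assumes that the cleanest fraction is the best one for binding experiments. With the synaptic scaffold gephyrin, however, pure trimers in buffer form no lasting complex with a trimmed version of its partner collybistin. Larger oligomers do, as do trimers given brain lipids, probably because assembly needs a gephyrin self-contact. Reducing a system to its obvious participants can remove what lets them associate.

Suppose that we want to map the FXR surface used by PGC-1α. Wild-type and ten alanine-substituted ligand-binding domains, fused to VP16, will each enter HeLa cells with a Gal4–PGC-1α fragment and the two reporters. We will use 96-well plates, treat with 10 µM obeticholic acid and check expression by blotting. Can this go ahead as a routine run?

The mix contains only the two proteins of interest, so binding that relies on a third component will be understated. FXR stands where the gephyrin trimer stood, although the help it lacks is a different protein, RXR, which HeLa probably supplies too sparingly. Even wild type may show no induction, leaving harmless and damaging substitutions indistinguishable.

FXR two-hybrid assays can require extra RXR, regardless of Gal4's hold on the DNA or the agonist's potency. Prepare the run as follows.

1. Pilot wild type with vehicle, strong agonist and weak agonist, with and without about 5 ng of unfused RXRα per well. Equalise DNA with empty vector.
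2. Confirm that the signal needs FXR by substituting empty VP16 while retaining RXR.
3. Find the lowest reliably effective RXR dose, and use it for every mutant.
4. Before assigning a silent mutant to the coactivator surface, test its dimerisation using Gal4–RXR with VP16–FXR.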